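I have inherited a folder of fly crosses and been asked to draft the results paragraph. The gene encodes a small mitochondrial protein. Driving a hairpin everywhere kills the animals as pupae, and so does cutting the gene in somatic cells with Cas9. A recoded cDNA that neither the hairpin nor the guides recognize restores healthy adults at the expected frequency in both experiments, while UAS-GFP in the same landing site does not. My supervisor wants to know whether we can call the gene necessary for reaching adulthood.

I would hesitate if all I had were two ways of killing flies, since RNAi and somatic CRISPR can each do that through unrelated side effects. Then I would need a germline null. Here, though, the recoded cDNA reverses both effects with the reagents still present, which ties the deaths to loss of this protein. The GFP control shows that an extra UAS transgene has not simply diluted GAL4. I will tabulate adults against their siblings for each cross, show the rescue alongside, and write that the gene is required.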